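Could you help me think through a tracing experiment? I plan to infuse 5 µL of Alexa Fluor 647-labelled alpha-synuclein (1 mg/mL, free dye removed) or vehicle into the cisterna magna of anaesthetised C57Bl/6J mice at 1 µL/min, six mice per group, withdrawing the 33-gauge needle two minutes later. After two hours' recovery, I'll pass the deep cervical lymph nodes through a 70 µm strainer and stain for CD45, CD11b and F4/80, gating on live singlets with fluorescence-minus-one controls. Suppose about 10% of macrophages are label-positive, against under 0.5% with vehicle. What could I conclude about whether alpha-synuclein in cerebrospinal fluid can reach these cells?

Picture the protein's journey. It enters roughly 35–40 µL of cerebrospinal fluid over five minutes, at about three times the rate that fluid is produced. Pressure rises briefly and may hasten its exit, but cerebrospinal fluid already drains to the deep cervical nodes. To create a false route, the infusion would have to breach tissue barriers, which is unlikely at this modest rate. It is more likely to affect how much arrives and how soon.

When the needle comes out, some protein could follow the track into the neck and reach the nodes through ordinary tissue lymphatics. Vehicle would not reveal this. However, the hole is small, and the pause lets pressure subside. Leakage would have to supply nearly all the signal to overturn your conclusion, which is unlikely after clean injections, given two hours of normal drainage. Check the site for fluorescence at dissection, and leave the needle in longer or seal the track if you see reflux.

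Inside the node, the protein passes sinus macrophages that readily capture material from lymph. They may start digesting it while retaining the dye, but that still records its arrival. During straining, leftover protein could meet new cells, although dilution into cold buffer and prompt washing should make this a minor contribution compared with exposure in the living node.

About 10% positive against under 0.5% would therefore support the conclusion that alpha-synuclein introduced into cerebrospinal fluid can reach deep cervical node macrophages within two hours. The percentage applies to the CD11b-positive, F4/80-positive cells you recover at this 5 µg dose. It would not establish that the protein is internalised or still intact, that capture is specific to alpha-synuclein, or how much arrives at the far lower endogenous concentration.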